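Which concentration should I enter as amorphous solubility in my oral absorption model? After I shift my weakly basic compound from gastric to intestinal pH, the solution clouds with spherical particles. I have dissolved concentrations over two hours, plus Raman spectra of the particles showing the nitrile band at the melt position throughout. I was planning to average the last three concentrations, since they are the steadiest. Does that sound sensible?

First establish that the particles were amorphous at those times. An unreferenced polymorph can share the melt's nitrile position and preserve the spheres. Your plateau could then reflect crystal solubility, making the input too low. Repeat the run, checking suspended and settled material separately, wet, at each concentration time point, by polarized microscopy or X-ray diffraction. Compare the full Raman spectrum with the melt as well. Average only plateau points with a complete match and no detectable crystals. If none qualify, sample earlier, because this run has not measured amorphous solubility.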